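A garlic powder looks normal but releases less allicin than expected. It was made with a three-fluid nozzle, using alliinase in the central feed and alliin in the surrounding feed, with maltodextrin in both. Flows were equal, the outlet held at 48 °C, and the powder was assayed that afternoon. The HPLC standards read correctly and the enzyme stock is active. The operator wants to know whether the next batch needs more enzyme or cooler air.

Suspect the feed connections first. Alliin belongs in the inner channel and alliinase in the outer. With the reverse, expect to lose more than a fifth of the yield because some substrate reacts before the particle dries.

The probable cause is that large enzyme molecules move slowly while small alliin molecules diffuse readily into the core. Enzyme fed centrally remains wet and active there, whereas enzyme fed outside is caught in the early crust. Neither cooler air nor extra enzyme restores spent substrate, and mild drying in maltodextrin does little harm to alliinase.

Work through these steps.

1. Dissolve a sample, allow an hour, and measure allicin. Compare it with separately dried enzyme and substrate powders blended at identical loadings. The theoretical limit is 0.46 mg of allicin per mg of alliin.
2. Add fresh alliinase to the low-yielding solution and assay again after conversion. If nothing is recovered, substrate was already lost, which points to the channel assignment or moisture. If yield recovers, active enzyme was limiting, so check its dose and handling.
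3. Clean the lines and reconnect them with alliin inside and alliinase outside. This is the main correction.
4. Use 3% maltodextrin and 2.5 mL/min for each stream, a 120 °C inlet, and an outlet of at most 50 °C. Once enzyme is outside, tuning the flow ratio is unlikely to help.
5. Load alliin at 1–4% of carrier mass, with an enzyme-to-alliin mass ratio near 1:10, corrected for activity. Dropping to 1:100 costs about half the yield.
6. Repeat the assay and accept the powder when it equals the blend.
7. Keep it airtight and dry. A humid week can destroy most of the yield, and leucine only delays the loss.

The diffusion explanation has not been observed directly, and the channel preference is established for only one formulation and laboratory dryer. Confirm it by assaying both arrangements made on your equipment.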